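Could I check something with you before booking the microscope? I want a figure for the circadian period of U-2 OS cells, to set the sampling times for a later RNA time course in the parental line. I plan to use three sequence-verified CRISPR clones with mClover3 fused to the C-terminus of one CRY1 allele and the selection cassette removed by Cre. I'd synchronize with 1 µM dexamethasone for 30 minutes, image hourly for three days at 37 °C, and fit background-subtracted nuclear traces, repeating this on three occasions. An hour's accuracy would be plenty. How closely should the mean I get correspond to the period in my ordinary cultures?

Let's follow the cells through and ask what each step could do to the clock. We start with the tag, because CRY1 is part of the oscillator and its lifetime helps set the period. Adding mClover3 could alter its turnover or the behaviour of its regulatory tail. But we keep the native promoter, one untagged allele and CRY2, and Cre removes the cassette that might have disturbed expression, leaving only a small scar. The fusion would have to be substantially abnormal to shift the period by over an hour, and a few tenths of an hour seems more likely.

Next we have the cloning itself. Single U-2 OS cells give rise to lines with somewhat different periods, so each clone could sit roughly an hour from the parent. That scatter has no strong preferred direction, and averaging three clones brings it down to roughly half an hour or a little more. Repeating the imaging won't shrink it further, so we should look at the clone means separately.

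Then we have the handling. Dexamethasone resets phase, but after washout it and its trace of solvent have little hold on cycle length, especially if we omit the first several hours from the fit. Hourly excitation is a light dose for cells with no dedicated light input to their clock, and bleaching mainly adds a trend that we can remove. Temperature compensation covers small stage errors, while a humidified, CO2-controlled chamber keeps the medium close to normal.

So we should expect your mean to match the parental period to within about an hour, probably landing around 24 to 25 hours. That is good enough to book the microscope. Use the same medium, confluence and dexamethasone pulse for the RNA time course, since untreated cultures have much the same cellular period but drift out of step.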